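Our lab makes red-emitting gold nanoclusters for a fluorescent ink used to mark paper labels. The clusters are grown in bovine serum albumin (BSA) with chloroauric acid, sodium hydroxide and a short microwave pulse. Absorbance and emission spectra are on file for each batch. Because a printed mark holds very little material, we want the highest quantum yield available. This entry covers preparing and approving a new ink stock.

1. Order BSA of at least 98% purity, because purity affects brightness most. If it will be used as supplied, choose a grade that has not been defatted. Defatted protein sounds cleaner, but bound fatty acids modestly improve emission.

2. For the brightest stock, use ≥98% defatted BSA and add six molar equivalents of palmitic acid, before or immediately after synthesis. Each 40 mg of protein needs 62 µL of a 15 mg/mL ethanol solution. Expect about a quarter more yield than defatted protein gives alone.

3. Check each new lot with 0, 1, 2 and 6 equivalents, since the evidence covers only one supplier and recipe. Match ethanol content and sample age so that neither mimics a gain.

4. Excite dilute samples at 280 nm and integrate only the band near 650 nm, because the protein also fluoresces. Calculate QY = 0.12 × (I/Ir) × (Ar/A) × (n/nr)², where I is integrated emission, A is absorbance, n is refractive index and r marks the tryptophan reference.

5. Inspect a test print, because a gain in solution may not survive drying.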